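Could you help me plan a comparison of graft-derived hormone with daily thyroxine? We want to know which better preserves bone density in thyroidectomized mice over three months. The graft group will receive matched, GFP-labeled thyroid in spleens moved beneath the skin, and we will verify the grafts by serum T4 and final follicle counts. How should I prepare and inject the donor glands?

Most people would mince to about 0.2 mm for better oxygenation and reach for a 26G needle. Such grafts disappear inside a month, so your bone scans could really be measuring untreated hypothyroidism. Pieces of 0.5–0.7 mm given through wider needles survive, though whether size or delivery makes the difference is unsettled.

A week after moving the spleen, inject 1.5 mg of 0.7 mm pieces through a 20G needle. A workable vehicle is 75–100 µL of 0.75% hyaluronic acid. If you see bleeding, try 0.5 mm pieces with a 23G needle. Expect normal T3 and T4 by week four. At the end, confirm that they fall after splenectomy, then count intact follicles every 50–75 µm in serial sections and look for necrosis.

Labs do not all get the same result, so compare equal masses of 0.2 and 0.7 mm pieces through your 20G needle, checking delivery in some mice on day one and survival in the others at four weeks. Build the bone study on 0.7 mm pieces and that needle.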